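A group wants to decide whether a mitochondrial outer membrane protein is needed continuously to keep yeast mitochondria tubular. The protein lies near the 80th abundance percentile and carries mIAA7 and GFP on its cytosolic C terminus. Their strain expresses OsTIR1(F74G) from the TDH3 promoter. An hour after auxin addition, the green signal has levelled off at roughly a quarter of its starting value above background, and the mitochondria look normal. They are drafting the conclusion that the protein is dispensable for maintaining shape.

The amount of target left after auxin depends on receptor level, and the highest level can leave more than a moderate one. Any conclusion about function depends on that remainder.

**Question 1. Do the normal mitochondria show that the protein is dispensable?**

They do not, because a quarter of the protein may be enough to maintain shape. With ADH1-driven receptor, a target of this abundance can drop by about 90% in half an hour and over 95% in an hour. A plateau above 10% needs troubleshooting, and TDH3 is the first suspect. It can also deepen loss before treatment, compromising the untreated control. One unproven explanation for the plateau is that spare receptors bind target and ligase separately.

**Question 2. How should the group repeat the experiment?**

They should lower receptor expression before trying extra copies or mitochondrial targeting signals. First, they integrate OsTIR1(F74G) under ADH1 and, separately, under RNR1, keeping the same tag. Next, they add 0.5 µM adamantyl-auxin to growing cells and measure at 0, 15, 30, 60, 90 and 120 minutes. The original strain should run alongside, since the penalty is documented for few proteins and does not affect all of them.

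They then measure untagged background B and the signal N of tagged cells without receptor. For signal F(t), basal loss is 1 − (F(0) − B)/(N − B), and the fraction remaining is (F(t) − B)/(F(0) − B). They keep the strain with least protein at imaging time and tolerable basal loss. If none is tolerable, they can use GEM-GAL receptor expression with a brief 800 nM estradiol pre-induction, avoiding overnight exposure.

**Question 3. When can they interpret mitochondrial shape?**

They can score it once depletion is nearly complete, using an independent mitochondrial marker and both untreated and auxin-treated receptor-free controls. Prompt fragmentation would support a continuous requirement. Unchanged tubules would show that shape tolerates the measured depletion over the period observed.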